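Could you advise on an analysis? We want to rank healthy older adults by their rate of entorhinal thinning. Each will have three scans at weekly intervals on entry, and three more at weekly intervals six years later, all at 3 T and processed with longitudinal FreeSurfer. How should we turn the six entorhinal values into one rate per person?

The obvious move is to average, and when the aim is to distinguish people, it's worth asking what an average discards. It can remove real variation along with noise if its ingredients have different true rates of change. That happens across cortical regions, which is why change in whole-cortex thickness is little more reliable than change in a typical region.

Your ingredients, though, are repeat measurements of one region within a fortnight. Ageing over that time is negligible, so each trio estimates one thickness, and averaging leaves the differences in six-year thinning intact. Meanwhile, independent errors of equal size fall to a third of their variance, and scanning on separate days avoids errors shared within a session.

Go ahead in the ordinary way. Average each trio, subtract the first mean from the second, divide by the elapsed years, and express the result as a percentage of baseline.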